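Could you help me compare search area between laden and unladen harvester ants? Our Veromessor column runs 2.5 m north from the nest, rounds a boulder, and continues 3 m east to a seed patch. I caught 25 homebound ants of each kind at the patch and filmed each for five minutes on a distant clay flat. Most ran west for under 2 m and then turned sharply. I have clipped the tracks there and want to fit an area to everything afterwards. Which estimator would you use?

Establish where search begins before choosing an estimator. Your ants normally go home west and then south, so that first turn may be a switch to the southward leg, which can happen without pheromone or familiar scenery. Your areas would then include directed travel.

1. Overlay the route with the patch at the release point. The fictive bend lies 3 m west, and the fictive nest 2.5 m south of that. Give each leg's bearing a tolerance of ±arctan(half-width/length).

2. Restore the full tracks. Split them at turns over 60° held for at least 20 cm, and measure each segment's heading from its own start.

3. Within each group, test successive segments with Rayleigh's Z = nr², where n counts ants and r is mean resultant length. Values above about 3 indicate a shared direction.

4. Compare each directed segment's 95% confidence interval with the bearings of both legs, the bend, the nest and the release point. South supports retracing, east suggests backtracking, and unmatched directions remain unexplained. Short runs do not count against retracing, since ants may turn only 40–80% of the way to the bend.

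5. From each turning point, calculate the nest bearing as atan2(eastward offset, northward offset). Compare it with that ant's heading in a paired circular test to separate following the leg from aiming home.

6. If you also want the trigger, give some patch ants 20 seconds at the bend before displacement, and make others walk the first half of the outer leg twice. Switching only in the walkers implicates path integration.

Fit your areas from the first segment whose headings scatter, which may follow the second turn. Inspect the plots too, since small samples can hide direction. Evidence for this switching comes from few colonies of one species, so let your own headings decide the cut.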